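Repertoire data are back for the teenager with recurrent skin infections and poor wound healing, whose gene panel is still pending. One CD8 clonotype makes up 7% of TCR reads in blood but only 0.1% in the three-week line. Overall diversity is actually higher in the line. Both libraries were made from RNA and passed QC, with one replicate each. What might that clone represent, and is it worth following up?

It is most likely a terminally differentiated effector memory clone, often driven by CMV or EBV. These cells expand poorly, so naive and central memory cells overtake them, which also explains the line's higher diversity. RNA abundance and single replicates are unlikely to account for a 70-fold drop.

It deserves a modest follow-up because, with this history, it could also be a somatic revertant. Reversion in CD8 cells occurs in leukocyte adhesion deficiency type I and DOCK8 deficiency, although repertoire data alone cannot establish it.

I would work from fresh blood or uncultured PBMCs:

1. Stain for CD18 and CD11a alongside CD3, CD8, CD45RA, CCR7, CD28, CD57 and the matching V beta antibody, if available. Include fresh neutrophils and a healthy control. A CD18-bright subset among deficient cells suggests reversion. If CD18 is normal, consider DOCK8 staining, particularly with eczema or viral infections.
2. If expression is split, sort both fractions and sequence the gene and TCR. Exclude maternal engraftment by STR typing.
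3. Check CMV and EBV status, and alert the genetics laboratory to possible mosaicism, which routine filters can miss.

If expression is normal and the panel is unrevealing, simply recheck in six months, or sooner with cytopenias or lymphocytosis. Freeze uncultured cells now, since the line no longer represents this population.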